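Heating a pepsin digest of the milk protein lactoferrin is meant simply to halt the enzyme before antibacterial testing. It can also rob the digest of much of its potency. The best-known peptide withstands heat, but other active pieces possibly unfold or aggregate. One tough ingredient cannot vouch for a whole mixture.

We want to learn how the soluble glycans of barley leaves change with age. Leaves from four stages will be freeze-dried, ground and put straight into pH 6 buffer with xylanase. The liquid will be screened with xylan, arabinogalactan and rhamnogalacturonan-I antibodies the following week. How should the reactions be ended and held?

Again an enzyme must be halted amid the things being measured, and conditions harsh enough to destroy it may claim its more delicate neighbours.

- Xylanase, like pepsin, is the intended target.
- Xylan, like the famous peptide, is expected to endure.
- Pectic glycans, like the other active pieces, are potential casualties.

Boiling could thus make leaves seem poor in pectic glycans and obscure an age trend. In un-pretreated grass, just 5 minutes at 95 °C can markedly cut soluble arabinogalactan and rhamnogalacturonan-I signals, probably because associated proteins precipitate and take the glycans along.

Pepsin can be stopped by raising the pH, but here use cold. After 5 minutes on ice, centrifuge at 4,000 × g for 15 minutes at 4 °C, filter, and hold snap-frozen aliquots at −80 °C. The xylanase survives, so test whether adding it just before coating lowers a control's xylan signal. If so, read xylan from a separate heated aliquot. Keep the other antibodies on unheated liquid unless heated and unheated controls prove equivalent.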